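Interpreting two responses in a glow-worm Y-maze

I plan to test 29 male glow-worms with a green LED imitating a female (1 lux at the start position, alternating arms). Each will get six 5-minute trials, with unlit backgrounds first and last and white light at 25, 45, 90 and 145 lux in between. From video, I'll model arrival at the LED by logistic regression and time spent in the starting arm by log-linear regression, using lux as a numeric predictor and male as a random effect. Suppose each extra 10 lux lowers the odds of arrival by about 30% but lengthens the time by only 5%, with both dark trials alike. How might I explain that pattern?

Your two percentages describe different quantities, so it helps to compound them first. At 45 lux, the odds of arrival are about a fifth of their dark value and starting-arm time is about 25% longer. At 145 lux, the odds are down roughly 175-fold and the time has doubled.

Vision responds roughly logarithmically, so a linear lux term could misdescribe the curves. However, your lit levels span only about sixfold, and both responses use the same predictor. Recoding could change the slopes and any apparent threshold, but is unlikely to turn a doubling into a dramatic delay or remove the collapse in arrival. Plotting each level against the fit will be enough to check.

The five-minute limit could also compress times if many males never leave the starting arm. That would need bright-light times to pile up at 300 seconds, which is unlikely if males normally leave within tens of seconds and will be obvious on video. Fatigue is a poor explanation because the two dark trials agree.

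The likeliest reading is that white light strongly impairs finding the female signal while more modestly slowing departure. Background light reduces the LED's contrast and may dazzle the males or suppress their approach, so they can still leave the starting arm without reaching the target. Score where the failures end up: wandering or choosing arms at chance would favour loss of the signal, whereas stopping with the head retracted under the shield would favour dazzle or aversion.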